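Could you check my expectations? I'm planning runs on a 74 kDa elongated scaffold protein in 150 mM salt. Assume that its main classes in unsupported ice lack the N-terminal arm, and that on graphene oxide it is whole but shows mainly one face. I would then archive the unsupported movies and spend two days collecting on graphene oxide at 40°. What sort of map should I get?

Your choice of what to archive lets the largest groups speak for every particle. In any noisy mixture, the prevailing form can produce such convincing averages that a second form goes unnoticed.

For you, armless molecules would prevail, and the overlooked form would be whole molecules, free of the support and possibly facing other ways. You could shelve those and get little in exchange. Tilting costs signal, and for small proteins the outcome ranges from a nearly isotropic map to no reconstruction, so I can't promise you either.

Try recovering intact particles from the untilted movies first. Compare similar views from the two preparations so that you can recognise the arm. Then go back to the entire unsupported stack, drop the dominant armless classes, and run repeated 2D classifications with more classes, rather than trusting 3D classification to find them. Save classes with both the arm and clear secondary structure, however small. Their yield and orientations have to be measured for your protein. If they fill the angular gaps, refine them with the graphene oxide particles. If they don't, test a short collection at 30–35° before committing two days.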